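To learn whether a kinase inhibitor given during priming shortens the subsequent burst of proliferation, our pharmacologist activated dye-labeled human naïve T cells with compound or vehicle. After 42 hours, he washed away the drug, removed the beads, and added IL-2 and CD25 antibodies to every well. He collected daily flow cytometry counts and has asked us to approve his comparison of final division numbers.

Cells deprived this way die, making both endpoints unreliable. Rerun both arms with 31.6 U/mL IL-2 added to the blockers (MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL). The antibodies cannot neutralize that much cytokine, but under this blockade it keeps cells alive without extra rounds of division.

Weight each generation i by its live count divided by 2^i, then compare the arms' maximum mean generations. The recipe is unvalidated for drug-treated cells, so check in each arm that supplementation improves survival while matching division in adequately populated blocker-only wells.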